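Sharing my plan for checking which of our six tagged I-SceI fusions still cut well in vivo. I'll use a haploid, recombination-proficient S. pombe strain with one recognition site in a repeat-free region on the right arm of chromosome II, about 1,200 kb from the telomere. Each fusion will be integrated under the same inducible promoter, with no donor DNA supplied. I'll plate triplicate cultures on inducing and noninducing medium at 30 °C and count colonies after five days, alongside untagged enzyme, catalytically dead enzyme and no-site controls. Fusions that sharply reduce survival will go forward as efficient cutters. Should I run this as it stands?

Colony loss will report cutting only if a cut usually kills, so the question is how these cells could escape. Fission yeast spends most of its cycle in G2, and yours can recombine, so a broken chromatid can be repaired from its sister. That restores the recognition site, though, and an efficient enzyme under continuous induction should cut again and often break both sisters, leaving no template. Sister repair should mainly spare weak cutters, which suits your purpose.

The other exits look narrow. A haploid has no homolog to copy, you supply no donor, and the repeat-free region makes single-strand annealing unlikely. Losing the distal fragment and adding a new telomere would discard about 1,200 kb containing many essential genes, so those cells won't form colonies. Imprecise end joining can destroy the site, but it should give only a small background of survivors.

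Could a fusion kill without cutting your site? Tag toxicity or cleavage elsewhere would show up in the no-site controls, and the dead enzyme covers the burden of expression. Slow or weak induction could let colonies form despite an active enzyme, but the untagged control would reveal that by failing to kill. It also tests directly, in your own strain, whether cutting at this locus costs viability. Five days at 30 °C is enough for ordinary survivors to appear.

I am fairly confident that a sharp, site-dependent drop in survival will identify efficient cutters, even though the best ones may be indistinguishable from each other. Yes, run it as it stands.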